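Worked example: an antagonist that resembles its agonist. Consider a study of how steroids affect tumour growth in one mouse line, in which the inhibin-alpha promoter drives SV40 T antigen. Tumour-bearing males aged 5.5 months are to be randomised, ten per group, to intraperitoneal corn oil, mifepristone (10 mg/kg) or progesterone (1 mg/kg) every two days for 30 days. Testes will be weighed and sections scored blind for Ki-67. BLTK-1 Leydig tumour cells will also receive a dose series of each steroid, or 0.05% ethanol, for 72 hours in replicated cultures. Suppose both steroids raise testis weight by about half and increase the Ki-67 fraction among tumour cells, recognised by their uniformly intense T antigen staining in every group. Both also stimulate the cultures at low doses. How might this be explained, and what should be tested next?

I notice that mifepristone's antagonism is defined at nuclear progesterone and glucocorticoid receptors, so it need not oppose progesterone elsewhere. Heavier testes alone could reflect fluid, but higher Ki-67 within tumour cells indicates proliferation. Altered gonadotropins might contribute in the mice, yet cannot explain stimulation in culture.

My main doubt is whether both steroids merely turn up the inhibin-alpha promoter, supplying more T antigen in both the tumours and the derived line. Intense staining could conceal an increase. However, T antigen would have to be limiting, and control tumour cells already stain uniformly strongly, with no weak population to recruit. More of an abundant protein that works by sequestering Rb and p53 seems the less likely explanation, though I would check with a quantitative immunoblot.

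My leading reading is that both steroids directly promote growth through a shared route outside classical progesterone receptor signalling. PGRMC1 and membrane progesterone receptors are candidates, with partial agonism at the nuclear receptor as an alternative. I would measure these receptors in tumours and BLTK-1 cells, knock them down separately with rescue, and repeat the low-dose series with each steroid alone and combined, using cell counts and EdU. Loss of both responses after PGRMC1 depletion, with persistence after nuclear receptor depletion, would support that route and justify testing it in vivo.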